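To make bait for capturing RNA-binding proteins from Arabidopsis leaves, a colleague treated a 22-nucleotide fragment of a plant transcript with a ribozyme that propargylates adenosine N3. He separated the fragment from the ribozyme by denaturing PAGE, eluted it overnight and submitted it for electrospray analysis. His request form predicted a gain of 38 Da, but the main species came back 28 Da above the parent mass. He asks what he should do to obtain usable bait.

Most people would first repeat the labelling with fresh reagents, blaming the mismatch on formylation, dimethylation or a damaged alkyne. The repeat would probably give the same mass, because +28 Da is what gel-purified N3-propargylated RNA should show. Alkylation at N3 lets water attack C2 and open the six-membered ring. The formamide then loses its formyl group, leaving a stable aminoimidazole that still carries the alkyne. He probably has usable bait already, and he can establish that in four steps.

First, he should correct the prediction. For an alkyl group adding Δ, the three states lie at Δ, Δ + 18.01 and Δ − 9.98 Da. Propargyl gives about +38, +56 and +28 Da, and conversion to the last appears essentially complete after a denaturing gel. Methyl and allyl adducts convert only partly and can give mixtures.

Second, he should measure an aliquot taken directly from a small fresh reaction, together with the purified bait and the unmodified fragment. A change from +38 Da before purification to +28 Da afterwards supports the assignment.

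Third, he should click a little of the purified bait to biotin azide with copper catalysis and run it beside unclicked material. A slower band confirms the reactivity that his capture experiment needs.

Fourth, if doubt remains, he should digest some RNA to nucleosides and run positive-mode LC-MS, extracting m/z 296.13 for the deformylated product, 324.13 for the formamide and 306.12 for the intact adduct. Any persistent 306.12 should be compared with N1, N6 and 2′-O standards by retention time. UV alone is unreliable, since the product appears to absorb poorly at 260 nm and can hide under guanosine.

The mechanism is inferred from short RNAs, and which part of the purification drives it is unknown. If he switches to spin columns, he should search for all three masses.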